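A mosquito gut crowded with malaria parasites can look blank when fixed in paraformaldehyde and stained with the antibody 32F71. Unfixed guts stain well, so the fixative probably changes the shape that this antibody recognises.

Aggregates of the protein huntingtin can also look vacant, with one antibody lighting only the rim while another labels the interior. The first probably finds fewer available sites there, though nobody knows why. Both targets are present where the stain says otherwise.

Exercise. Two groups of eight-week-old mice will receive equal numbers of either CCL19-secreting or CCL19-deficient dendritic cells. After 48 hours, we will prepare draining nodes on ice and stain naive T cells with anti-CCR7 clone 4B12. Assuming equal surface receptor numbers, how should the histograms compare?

Solution. Equal numbers guarantee equal signals only if the recognised site is equally available. Anything that occupies it subtracts signal without subtracting protein. Secreted chemokine could do here what fixation seems to do in the gut, shifting the first group's histogram leftwards and imitating downregulation.

CCL19 can indeed hide CCR7 from 4B12, but reports are inconsistent, so verify the prediction. Because this obstruction is removable, you can keep the same antibody. Treat one aliquot per mouse with ice-cold 0.2 M acetic acid and 0.5 M NaCl for a piloted 15–60 seconds, neutralise and wash twice. Stain alongside a mock-washed aliquot. Under masking, the dim histogram should move up while the bright one stays put.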